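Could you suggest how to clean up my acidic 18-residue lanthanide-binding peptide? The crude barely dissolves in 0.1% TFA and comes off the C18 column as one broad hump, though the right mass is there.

I would switch to a near-neutral or mildly basic purification. In TFA the carboxylates are protonated, so the peptide probably aggregates, explaining both the poor solubility and the hump.

Dissolve the crude at 2 to 5 mg/mL in 50 mM ammonium bicarbonate, checking the pH and bringing it to 8 with dilute ammonia, since residual TFA pulls it down. Add 1 mM EDTA to remove stray metals, plus TCEP if there is cysteine, and filter. Use buffered 6 M guanidine if it resists.

Run a base-tolerant C18 or polymeric column in 10 mM ammonium bicarbonate with acetonitrile. On ordinary silica C18, use ammonium acetate at pH 6.5. Scout from 2 to 50% acetonitrile, expecting earlier elution, then use about 0.5% per minute around the product. Warming to 40 °C often helps.

Try a small injection first and check masses across the peak. One mass throughout a broad peak suggests lingering aggregation, so load less or try anion exchange at pH 8 followed by desalting. Many deletions or species 18 Da lighter point to the synthesis, the latter usually to aspartimide. If those dominate, remake it with double couplings and bulkier Asp protection or backbone protection.

Before binding assays, lyophilize two or three times from water, because leftover carbonate binds and precipitates lanthanides.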